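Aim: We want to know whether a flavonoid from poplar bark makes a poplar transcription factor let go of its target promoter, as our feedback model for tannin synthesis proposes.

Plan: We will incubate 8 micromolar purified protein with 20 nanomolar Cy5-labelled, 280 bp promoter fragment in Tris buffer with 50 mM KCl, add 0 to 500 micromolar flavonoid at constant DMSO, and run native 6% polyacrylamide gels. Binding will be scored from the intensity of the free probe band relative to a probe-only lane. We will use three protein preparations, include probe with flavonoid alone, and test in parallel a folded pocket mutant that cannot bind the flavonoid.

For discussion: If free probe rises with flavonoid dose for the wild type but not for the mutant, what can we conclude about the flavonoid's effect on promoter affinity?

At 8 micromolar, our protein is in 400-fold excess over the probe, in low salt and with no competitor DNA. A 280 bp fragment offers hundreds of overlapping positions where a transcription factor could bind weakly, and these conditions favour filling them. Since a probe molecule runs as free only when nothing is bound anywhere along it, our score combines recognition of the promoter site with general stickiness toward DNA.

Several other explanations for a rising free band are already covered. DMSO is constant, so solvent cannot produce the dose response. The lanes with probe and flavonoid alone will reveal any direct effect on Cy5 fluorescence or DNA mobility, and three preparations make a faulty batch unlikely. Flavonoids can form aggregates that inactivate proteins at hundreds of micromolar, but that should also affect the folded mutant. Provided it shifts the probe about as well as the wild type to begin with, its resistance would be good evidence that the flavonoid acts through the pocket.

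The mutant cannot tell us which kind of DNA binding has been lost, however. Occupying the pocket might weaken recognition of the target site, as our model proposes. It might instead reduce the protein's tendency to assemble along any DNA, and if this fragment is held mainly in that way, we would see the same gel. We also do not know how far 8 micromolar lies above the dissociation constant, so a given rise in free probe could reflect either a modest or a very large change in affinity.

Would DNA coated with that much protein even stay in solution? It could clump into aggregates that stick in the wells or never reach the gel, and our score would count all of that as binding. A flavonoid that kept the protein from clumping would then free probe in proportion to the aggregation it prevented, even if promoter affinity hardly changed. The mutant would be unresponsive in either case.

We could therefore infer that the effect needs the pocket, but we could not claim weaker affinity. We need to see where the freed probe comes from, so we should quantify the discrete complex separately from smear, well signal and signal missing relative to the probe-only lane. Loss of discrete complex would make release plausible, whereas recovery from the wells or the missing fraction would point to improved solubility.

For affinity itself, we should run full titrations by microscale thermophoresis on samples cleared by centrifugation, with and without flavonoid, including competitor DNA to suppress nonspecific binding. Only a clear, reproducible increase in that dissociation constant would support our model.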